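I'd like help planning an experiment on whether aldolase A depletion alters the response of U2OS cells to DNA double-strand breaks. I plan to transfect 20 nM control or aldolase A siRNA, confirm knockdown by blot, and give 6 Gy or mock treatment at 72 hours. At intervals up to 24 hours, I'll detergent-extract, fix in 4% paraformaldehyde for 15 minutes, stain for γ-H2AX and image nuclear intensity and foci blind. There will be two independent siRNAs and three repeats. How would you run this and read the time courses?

I'll start with what the detergent removes. Soluble aldolase will wash out, but γ-H2AX is nucleosomal and will stay, and 15 minutes of paraformaldehyde preserves it well. Extraction can also dislodge poorly attached cells, although losses would need to be large and selective to distort the curves. U2OS adhere well, so I'd simply extract briefly on ice and compare cell counts.

Could depletion change phosphorylation or its removal without changing break numbers? It could, but the kinases need far less ATP than cells normally hold, and altered signalling would itself be an altered response, which is the question here. It only limits claims about rejoining.

I'd go ahead, fixing irradiated and matched mock wells at 0.5, 2, 4, 8 and 24 hours, with identical imaging settings and DAPI to compare cells of similar DNA content. Since 6 Gy makes roughly 200 breaks, early foci will overlap, so I'd use intensity early and counts late, subtracting each group's mock. Controls should peak within an hour and largely recover by 24 hours. With both siRNAs agreeing, higher mock signal suggests baseline stress, a lower peak suggests weaker signalling, and a similar peak with slower decline means delayed resolution. Neutral comets would show whether that delay reflects unrejoined breaks.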